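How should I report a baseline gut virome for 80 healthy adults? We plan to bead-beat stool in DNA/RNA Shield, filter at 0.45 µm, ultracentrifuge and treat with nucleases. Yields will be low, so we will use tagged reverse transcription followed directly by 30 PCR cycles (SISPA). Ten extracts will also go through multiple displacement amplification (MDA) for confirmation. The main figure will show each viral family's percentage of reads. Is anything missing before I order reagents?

You need a measurement that depends on neither amplification. Stool prepared your way can give about nine-tenths Microviridae reads with both. MDA's phi29 polymerase is known to favor small circular ssDNA, but SISPA recovers ssDNA viruses too, even without second-strand synthesis. Direct comparisons cover very few donors and labs get different results, so find out what happens in your hands.

Matching profiles would confirm little. SISPA might also favor ssDNA, or the extracts might already be rich in Microviridae, naturally or through processing. To separate these possibilities:

1. Divide a few extracts three ways, keeping one portion unamplified. This portion matters most, because it is your reference.
2. Amplify the other two by SISPA and MDA, then sequence and assemble them.
3. Choose a Microviridae phage and a dsDNA phage present in each donor. Design short qPCR amplicons at several sites per genome, since SISPA coverage is uneven.
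4. Assay all three portions against standard curves. Average across sites, and divide Microviridae copies by dsDNA phage copies.
5. Divide each product's ratio by the unamplified ratio. Look for a rise well beyond the scatter among sites and replicates. Up to twofold can come simply from a single-stranded template becoming double-stranded.

Unamplified libraries offer another reference if you have enough DNA, though they can underrepresent ssDNA.

Let the ratios determine your main figure. If both methods raise the ratio, report abundance from an unamplified measure and keep the amplified reads for genome recovery. If only MDA raises it, sequence the cohort with SISPA, but still rest abundance claims on unamplified material. If neither does, examine your enrichment steps and your donors before calling the profile a healthy baseline.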